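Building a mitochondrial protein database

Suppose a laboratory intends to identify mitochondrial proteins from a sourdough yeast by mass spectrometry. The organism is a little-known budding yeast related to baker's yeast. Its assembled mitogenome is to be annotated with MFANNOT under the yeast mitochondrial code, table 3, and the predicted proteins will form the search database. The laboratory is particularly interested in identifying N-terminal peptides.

A predicted protein rests on two choices: where the gene lies and how its codons are read. One setting does not always serve both. Under table 3, MFANNOT can begin budding yeast genes at AUA and misplace their 5′ ends, leaving the database with the wrong N termini. The likeliest reason is that table 3 assigns AUA to methionine, whereas table 4, the mold mitochondrial code, assigns it to isoleucine.

1. Annotate the assembly under table 3 and again under table 4. Do the same for the curated Saccharomyces cerevisiae reference, whose accepted boundaries provide a control.

2. Before editing anything, align the core genes from each run with curated homologs. Record each first codon and its position, including small displacements in either direction.

3. Let the alignments determine the coordinates. If table 3 starts match the homologs, retain them. If table 4 replaces AUA starts with the conserved AUG, try its start and end coordinates first. If both runs miss the conserved start, examine that gene's start and intron calls individually.

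4. Review the chosen models for truncations and for large extensions caused by readthrough or misannotated introns. These can persist under table 4 and must be corrected manually.

5. Establish the organism's code. One option is to run Codetta and choose table 3 if CUN encodes threonine, or table 4 otherwise. Where threonine at CUN is supported but methionine at AUA is not, table 3 only approximates the inferred code.

6. Extract the coding sequences, join their exons, and translate them with the chosen table. For an organism that uses table 3, proteins copied from the table 4 run would have leucine for threonine at CUN and isoleucine for methionine at AUA, giving incorrect peptide masses.

Build the search database from the reviewed coordinates and the translations made in the last step.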